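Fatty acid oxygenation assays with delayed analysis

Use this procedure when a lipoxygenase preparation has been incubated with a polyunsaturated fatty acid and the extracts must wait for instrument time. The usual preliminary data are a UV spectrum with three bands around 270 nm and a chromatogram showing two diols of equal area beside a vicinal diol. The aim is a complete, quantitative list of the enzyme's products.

1. Treat the extract as containing an allylic epoxide. Leukotriene A4's rapid hydrolysis is a poor guide, since α-linolenic acid's 15,16-epoxytriene apparently outlasts 30 minutes in neutral lysate and extraction into ether.
2. Limit acid, water and heat during workup, because each promotes ring opening.
3. Above all, keep the main sample out of methanol. Storage alone slowly changes that epoxide into a 1:1 pair of 9-methoxy-16-hydroxy artifacts. Use about 1 mL of dry acetonitrile, argon, amber glass and a PTFE-lined cap at −80°C.
4. Reserve a methanol control. Paired adducts that build up there alone indicate that epoxide was extracted.
5. Verify peaks by GC/MS after reduction, methylation and silylation, since adducts and diols absorb alike. An adduct is 58 mass units lighter than the corresponding diol derivative.
6. Sum artifacts and hydrolysis diols to estimate epoxide production, remembering that double dioxygenation can also supply diols.
7. Run a fresh portion whenever possible. Aprotic storage is unproven, the evidence covers one enzyme, and other epoxides may hydrolyze completely. Methanol remains suitable for ordinary hydroxy and hydroperoxy acids.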